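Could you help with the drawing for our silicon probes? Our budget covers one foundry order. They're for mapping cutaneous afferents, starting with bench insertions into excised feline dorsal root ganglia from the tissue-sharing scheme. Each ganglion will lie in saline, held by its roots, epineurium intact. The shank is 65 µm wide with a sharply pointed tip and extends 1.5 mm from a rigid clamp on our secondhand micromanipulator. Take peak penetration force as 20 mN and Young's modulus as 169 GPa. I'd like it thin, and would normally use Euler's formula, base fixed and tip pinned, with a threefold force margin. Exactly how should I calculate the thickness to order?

I need a critical load of 60 mN to give a threefold margin on 20 mN. Euler's formula is P = π²EI/(KL)², with I = wt³/12 about the weak axis, so t = [12P(KL)²/(π²Ew)]^(1/3). Everything is specified except K, which depends on how the ends are really held.

The manipulator is secondhand, but the clamp is stated to be rigid, so I accept a fixed base. Pinning the tip gives K = 0.7 and a thickness of 19.4 µm. That requires the tissue to stop the tip moving sideways, and a sharp point should indeed catch in the epineurium. However, catching only ties the tip to the ganglion. The saline that keeps the ganglion moist also buoys and lubricates it, and the roots act as flexible tethers that let it roll or swing. Tip and ganglion can therefore move sideways together. The load should peak just before the intact sheath punctures, when there is no buried shank to provide support.

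Could the roots supply enough restraint anyway? Approaching the pinned case takes a lateral stiffness of order P/L, or 40 N/m, equivalent to 4 mN for a 100 µm displacement. I cannot count on that from a rounded body able to roll about its roots. With a free tip, K = 2, and the 19.4 µm shank buckles at about 7.4 mN, well below the penetration force. The usual margin would not cover this eightfold loss.

Using K = 2, I get t = [12 × 0.060 × (0.0030)²/(π² × 169 × 10⁹ × 65 × 10⁻⁶)]^(1/3) metres, or 39.1 µm. This remains below the width, so I have the correct bending axis. The shank is still slender enough for Euler's formula, and its compressive stress at penetration, about 8 MPa, is negligible for silicon.

With one foundry order, the pinned design carries too much risk of snapping before entry. I would calculate it as fixed–free and specify a minimum finished thickness of 40 µm, giving about 64 mN.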